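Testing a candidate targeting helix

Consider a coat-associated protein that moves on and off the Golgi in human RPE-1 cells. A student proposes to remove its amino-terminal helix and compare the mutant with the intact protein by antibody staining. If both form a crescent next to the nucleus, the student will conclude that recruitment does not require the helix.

A crescent does not establish normal recruitment. In Triton-permeabilized HeLa cells, a GBF1 truncation can look normal despite losing most of its targeting, and fixation can conversely hide the real targeting of other truncations. Outcomes vary between laboratories, so fixed images of another protein should be verified against live ones.

The quantity to measure in living cells is:

Percent targeted = 100 × summed Golgi fluorescence / summed whole-cell fluorescence.

Fluorescent versions of both proteins are expressed at comparable, near-endogenous levels, and free fluorescent protein supplies the baseline. Confocal images are taken at 37°C so that the cytosol registers and the Golgi is not saturated. An independent marker defines the Golgi by a single threshold rule, and background is subtracted before summing. Each construct requires 20–30 cells drawn from independent transfections.

Even the intact protein may place only a tenth of its signal in the Golgi, so the mutant is judged relative to it. The student should call the helix dispensable for recruitment only when the live share is preserved.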